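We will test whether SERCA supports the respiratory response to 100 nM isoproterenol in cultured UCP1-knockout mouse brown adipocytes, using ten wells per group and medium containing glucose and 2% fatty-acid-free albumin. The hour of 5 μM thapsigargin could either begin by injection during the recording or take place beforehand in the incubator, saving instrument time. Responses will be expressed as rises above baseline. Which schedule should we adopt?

The schedules differ in whether the quantity used for correction has itself been exposed to treatment. A correction is fair only if it behaves alike in the samples compared; otherwise it manufactures differences. Users of quartz microbalances face a related problem when they divide energy loss by frequency shift to allow for how many tethered particles have bound. The two scale differently, so heavier binding passes for a different kind of particle.

Your correction is resting respiration, which thapsigargin can raise in these cells while the stimulated peak stays put. With incubator treatment you would never see that climb, and all of it would be scored as inhibition. You could credit SERCA with a response that doesn't need it.

Please spend the instrument time. Record untreated cells, inject drug or vehicle, read every six minutes for an hour, then add isoproterenol. Show all three levels, and don't substitute subtraction of inhibitor-only wells, which repeats the mistake. State in the proposal that dependence requires a smaller rise from the pre-drug baseline to the peak, without toxicity.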